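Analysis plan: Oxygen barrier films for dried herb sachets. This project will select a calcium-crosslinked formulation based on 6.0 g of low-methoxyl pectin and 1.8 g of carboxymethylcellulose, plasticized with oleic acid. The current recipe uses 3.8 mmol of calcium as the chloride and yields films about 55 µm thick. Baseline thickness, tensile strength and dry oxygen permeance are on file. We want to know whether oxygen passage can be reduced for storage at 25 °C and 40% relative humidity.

The primary factor will be the counter-ion, with calcium fixed at 3.8 mmol. Batches will receive 708 mg of anhydrous calcium propionate, 669 mg of calcium acetate monohydrate or 422 mg of anhydrous calcium chloride. Propionate is the preferred candidate. Optimizing with chloride alone would keep the mixture near pH 3.5, where pectin is only half ionized. The alternatives should give pH 4.4–4.8, making more carboxylates available for crosslinking.

We will prepare four independent batches per salt and record each cooled solution's pH. The primary outcome will be oxygen permeability, calculated as permeance times specimen thickness, under the stated storage conditions. Specimens will be averaged within batches, and each alternative will be reported as a ratio to chloride with a 95% confidence interval.

Existing evidence is mixed, and support comes from dry conditions, so adoption will require an interval wholly below one and acceptable strength. Any gain is expected to be less than sixfold. Because salt and pH change together, improved crosslinking through ionization will be reported as a plausible explanation only.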